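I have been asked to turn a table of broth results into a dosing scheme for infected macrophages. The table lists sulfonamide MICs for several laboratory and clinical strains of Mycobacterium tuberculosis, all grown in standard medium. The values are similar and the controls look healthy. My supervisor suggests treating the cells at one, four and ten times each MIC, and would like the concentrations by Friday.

Numbers like these come from bacteria growing without vitamin B12, so they make methionine through MetE whether or not their B12-dependent enzyme, MetH, works. Inside macrophages they seem to acquire B12, which represses MetE. A strain with broken MetH, CDC1551 for instance, then has no way to recycle methylfolate. Its MIC might fall tenfold to a hundredfold or more, leaving all my doses far too high to be informative.

So I need new MICs before I multiply anything. I'll check each metH sequence and make sure an intact strain is included. Every strain gets tested without additions, with cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. I'll begin at 1 µM B12, keep it dark, and increase it until the MIC holds steady.

Drug-free wells must grow in each condition. Then the MIC without B12 over the MIC with it measures the shift, while methionine tests whether starvation alone explains it.

My doses should span both MICs. The trap is inferred in tuberculosis and few strains have been examined, so I'll verify with intracellular colony counts for both genotypes.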